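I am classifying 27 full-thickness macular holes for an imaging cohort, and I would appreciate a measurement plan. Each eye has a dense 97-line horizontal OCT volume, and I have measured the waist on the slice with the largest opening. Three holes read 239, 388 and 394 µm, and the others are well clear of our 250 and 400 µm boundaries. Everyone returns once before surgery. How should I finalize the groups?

Macular holes are often oval, and only about one in four is widest near horizontal. Since their diameter is defined as the smallest gap within the widest meridian, even dense volumes can read low. They find the center but still miss the long axis.

Flag those three as possibly one group larger. At the return visit, acquire about 24 centered radial sections per eye, select the widest, and classify by its smallest gap. Avoid adding the roughly 50 µm used for sparse rasters. Your shortfall is probably smaller but is not well established, so repeat the volume that day and average the radial-minus-horizontal differences.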